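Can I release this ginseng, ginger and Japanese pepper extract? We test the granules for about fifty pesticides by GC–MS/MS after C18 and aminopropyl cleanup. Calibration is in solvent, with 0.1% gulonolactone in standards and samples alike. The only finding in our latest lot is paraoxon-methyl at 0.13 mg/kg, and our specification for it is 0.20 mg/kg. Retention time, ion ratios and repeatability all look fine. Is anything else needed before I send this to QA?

Hold the lot, because it could contain around 0.26 mg/kg. Although oxons are expected to read high in matrix, paraoxon-methyl and fenchlorphos oxon can read roughly half their true level against solvent standards while passing all the checks you list. Having gulonolactone on both sides does not guarantee equal response. Its combination with the extract may actually cause the suppression, even as it improves profenofos, cyhalothrin, deltamethrin and δ-HCH.

Here is how to get a defensible number.

1. Confirm your cleanup in matrix. C18 followed by aminopropyl eluted with ethyl acetate is a sensible start. PSA can lose much of these oxons, and bare silica can retain polar metabolites.
2. Make solvent standards (A), extracts spiked after cleanup (B) and samples spiked before extraction (C), at equivalent levels bracketing 0.20 mg/kg. Run each in triplicate, both with and without gulonolactone. That last comparison matters most here.
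3. Subtract unspiked responses, then calculate matrix effect as B/A − 1, preparation recovery as C/B and apparent recovery as R = C/A. If B/A is low, change the calibration or protectant. If C/B is low, change the preparation.
4. Accept an analyte only when R is 70–120% and RSD is at most 20% under your final conditions. Any protectant change means revalidating the whole panel.
5. For failures, try a separate injection without protectant, matrix-matched standards or standard addition. Prove the fix on an independent spike at the limit, then requantify the lot.
6. Meanwhile, list failing analytes as not quantifiable and regard measured/R as an estimate. Until you have your own R, provisionally double these two oxons and hold anything reading above about half its limit.

The evidence covers just one matrix and laboratory, and the cause is unproven, so two is not a reportable correction factor. Never apply it to other oxons, or to results already compensated by matrix matching, standard addition or a labelled analogue.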